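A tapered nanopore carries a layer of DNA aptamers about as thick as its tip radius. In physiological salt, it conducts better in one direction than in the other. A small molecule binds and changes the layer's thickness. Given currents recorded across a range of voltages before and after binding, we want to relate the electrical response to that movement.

Let x be the fractional thickness change. Charge density varies inversely with thickness, so expansion weakens rectification, changing the low current's magnitude fractionally by +ax and the high current's by −bx. Assume diffusivity grows with thickness, contributing +cx to both, with a, b and c positive. To first order, the low branch changes by (c + a)x and the high branch by (c − b)x. When b and c are comparable, which full sweeps can check, the larger current reveals little. Therefore read the low branch, normally at positive bias, where expansion raises current and contraction lowers it.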